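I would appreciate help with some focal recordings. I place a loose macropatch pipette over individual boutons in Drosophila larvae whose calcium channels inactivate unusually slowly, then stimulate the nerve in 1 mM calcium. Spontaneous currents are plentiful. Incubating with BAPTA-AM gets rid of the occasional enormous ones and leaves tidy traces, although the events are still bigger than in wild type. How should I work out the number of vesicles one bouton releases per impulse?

Normally you would divide the evoked current by the mean spontaneous current, but that assumes one vesicle per event. At hyperexcitable terminals, events can remain inflated after BAPTA-AM, TTX or calcium removal, so you would undercount.

Use fresh preparations without blockers, and calibrate each bouton without moving the pipette.

1. Record the mean evoked current, I, in 1 mM calcium.
2. Lower calcium, including under the pipette, until about 80% of stimuli fail. Titrate each genotype separately, expecting mutants to need less.
3. Stimulate well above threshold until you have about 100 responses at the expected latency. Roughly 90% should be single vesicles.
4. Take q as the center of the first histogram peak above the failures.
5. Calculate m = I/q, provided that seal resistance and muscle resting potential stayed steady.

Multivesicular release is the probable cause of enlarged minis, but the evidence is indirect. Check that further calcium reduction increases failures without shifting the peak. Wherever that peak matches the untreated bouton's spontaneous events, the usual ratio is adequate.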